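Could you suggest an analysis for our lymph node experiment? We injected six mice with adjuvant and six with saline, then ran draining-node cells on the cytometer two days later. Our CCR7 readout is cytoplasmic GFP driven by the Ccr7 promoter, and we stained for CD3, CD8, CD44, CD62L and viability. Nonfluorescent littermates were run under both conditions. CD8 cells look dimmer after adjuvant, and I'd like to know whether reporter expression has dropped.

Comparing median fluorescence within matched subsets is the usual first step, and it is right here. Inflamed nodes can mislead when CCR7 is detected with antibody 4B12, because bound CCL19 can block staining. That effect varies between labs, so antibody users should check it by cold ligand loading. Your signal comes from GFP inside the cell, which chemokine cannot cover, so acid stripping is unnecessary.

Gate live, single CD8 T cells by CD44 and CD62L, subtract the corresponding littermate background, and compare groups using one median per mouse per subset. Report the difference in reporter expression with its confidence interval.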